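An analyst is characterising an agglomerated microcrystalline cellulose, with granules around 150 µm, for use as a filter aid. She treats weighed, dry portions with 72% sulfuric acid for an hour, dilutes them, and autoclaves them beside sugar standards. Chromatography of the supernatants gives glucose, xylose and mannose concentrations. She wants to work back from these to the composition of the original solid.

Let dry mass m contain a fraction w of some polymer, of which a fraction h is hydrolysed. A fraction R of the released sugar survives, as estimated from the standards. With hydrolysate volume V, dilution factor D and anhydro factor a (0.90 for hexoses, 0.88 for pentoses), the measured concentration is

C = mwhR/(aVD), so wh = CVDa/(mR).

The data therefore give w only when h approaches one. Soluble standards cannot correct for h. In resistant agglomerates, glucan's h can stay low after an hour even at ordinary crystallinity, so normalising inflates the other sugars' shares.

For a pure carbohydrate, the true fractions sum to one. Summing CVDa/(mR) thus tests completeness.

To raise h, improve acid access: ball-mill, dry, and swell for four hours at room temperature before dilution. This duration is provisional, so compare it with one hour, including an easily hydrolysed control. Since w is fixed, rising glucose means that h has increased. Xylose and mannose should stay level, and declining xylose indicates destruction. Report any remaining deficit, possibly several percent, after checking lignin and extractives.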